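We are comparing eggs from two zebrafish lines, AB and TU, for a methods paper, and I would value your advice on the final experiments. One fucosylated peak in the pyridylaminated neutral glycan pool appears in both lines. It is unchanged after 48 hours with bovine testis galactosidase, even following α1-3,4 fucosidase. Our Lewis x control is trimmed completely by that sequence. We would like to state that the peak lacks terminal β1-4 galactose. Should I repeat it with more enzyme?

Spend the material on a different test. Surviving both enzymes is a reason to suspect Galβ1-4Gal, a zebrafish egg ending that bovine galactosidase leaves intact and that prevents defucosylation of its antenna. Your Lewis x control lacks this ending, so another negative digest would prove no more than the first.

Begin with the peak's composition in each line. Allow three hexoses for the core and one per antenna, and treat any remainder as possible caps, remembering that mannose or branching can mislead. Then seek an antenna fragment containing two hexoses, one HexNAc and one fucose by MS/MS.

To establish linkage, obtain a known Galβ1-4Gal glycan and find a β1-4-specific galactosidase that demonstrably cuts it. Use that enzyme first, fucosidase second and galactosidase last, with inactivated controls and a mass check at each stage. Removal of 162 Da in the first digest justifies "present." Failing such an enzyme, compare with authentic standards or obtain methylation and NMR data.

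Unless such evidence confirms or excludes the residue, the paper should say "resistant, unresolved."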